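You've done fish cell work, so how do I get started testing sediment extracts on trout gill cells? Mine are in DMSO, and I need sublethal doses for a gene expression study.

I haven't done bench work myself, but I'd use RTgill-W1 cells and adapt OECD Test Guideline 249.

1. Grow them in L-15 with 10% serum at 19 °C without CO2, and seed confluent 24-well plates.
2. Expose for 24 hours in serum-free L-15/ex to eight twofold dilutions in triplicate, holding DMSO at 0.5% or less. Include vehicle, an extraction blank, cell-free wells and 3,4-dichloroaniline as a positive control.
3. Measure viability with alamarBlue, CFDA-AM and neutral red in three independent runs.
4. Choose three doses, such as the most sensitive endpoint's EC10, a third of it and a tenth, expressed as sediment equivalents.
5. Collect RNA at 6 and 24 hours, confirming at least 90% viability in parallel wells.

Keep the medium and volume per area consistent, since both alter exposure to hydrophobic contaminants.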